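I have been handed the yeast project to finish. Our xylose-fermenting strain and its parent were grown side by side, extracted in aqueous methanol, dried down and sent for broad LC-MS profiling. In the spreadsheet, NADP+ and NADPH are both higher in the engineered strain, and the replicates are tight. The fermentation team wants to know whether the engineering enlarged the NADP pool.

I can't say yet, because even the sign could be wrong. These cofactors decay and interconvert during ordinary extraction and storage. Two strains can yield chemically different extracts, with unequal losses and ion suppression that every replicate repeats. How often that flips a result is unknown, so I need to test ours.

I'll see whether precursors, pentose phosphate intermediates and products of NADP-dependent reactions contradict the increase. Even if they fit, I need about five new cultures per strain, since nothing will restore the old extracts.

I'll filter quickly into cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid, allow three minutes on ice, then add 9 µL of 15% ammonium bicarbonate per 100 µL before the acid ruins NADPH. After a cold spin, I'll run targeted LC-MS that day with fresh curves for each form.

To validate this in yeast, I'll spike each form separately into spare extractions of both strains, checking conversion and recovery. If recovery differs by far less than the strain effect, I'll report summed moles per milligram of protein.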